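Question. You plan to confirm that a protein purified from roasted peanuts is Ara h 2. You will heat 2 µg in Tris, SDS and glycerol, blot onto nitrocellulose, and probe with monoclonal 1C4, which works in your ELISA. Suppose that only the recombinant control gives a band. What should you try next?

Model answer. The detector has been proved on one version of the target and is being used on another. Any version lacking what it responds to will seem absent. Similarly, a light pulse that detects excited molecules by ejecting electrons can miss one state altogether, possibly because that state needs more energy. Here the natural protein may be the unseen version, and a good preparation could be discarded.

For unknown reasons, 1C4 can miss Ara h 2 from roasted peanuts unless it is reduced, although it detects non-reduced recombinant protein. Success in ELISA does not justify omitting reductant. Repeat the blot with and without 75 mM DTT, heating at 95 °C for 10 minutes, and stain a duplicate gel with Coomassie. Two antibody bands near 16–18 kDa after reduction would support identity.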